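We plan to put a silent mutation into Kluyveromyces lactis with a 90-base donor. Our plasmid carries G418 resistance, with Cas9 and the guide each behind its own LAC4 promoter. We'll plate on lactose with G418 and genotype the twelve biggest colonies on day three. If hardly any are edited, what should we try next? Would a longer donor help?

Before ordering one, consider that you are choosing the best growers among cells asked to do something costly. Any cell that avoids the cost gets ahead, so the winners tend to be those in which the procedure never worked. In mammalian cultures given a gene editor with a toxic delivery reagent, even a harmless edit can dwindle, probably because the edited cells took the heaviest dose and are outgrown.

Your cells must make Cas9 and repair its cuts, and the repeated promoter offers a way out. Recombination between the copies could remove editing machinery while leaving resistance. Your twelve would then be mostly failures, and you would blame a sound donor.

In Saccharomyces cerevisiae, plasmids with two GAL1 promoters tend to give large, poorly edited colonies, probably by this route, so the small ones are the better picks even for harmless edits. For your species and promoter this is only a suspicion. Plate sparsely, wait until small colonies can be picked, and genotype eight to twelve alongside several large ones. Amplify from outside the donor and sequence to identify the mutation. If the small class is edited more often, keep your donor and pick small.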